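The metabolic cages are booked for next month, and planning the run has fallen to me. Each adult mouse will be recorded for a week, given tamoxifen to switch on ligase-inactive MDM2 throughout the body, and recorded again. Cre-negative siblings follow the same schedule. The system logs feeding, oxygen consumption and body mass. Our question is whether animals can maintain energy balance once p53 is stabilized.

What would I conclude if only the mutants stopped eating and wasted away? I would blame the allele, and I might be wrong. When p53 is primed, tamoxifen in oil delivered into the abdomen can cause severe intestinal damage. Neither comparison in my design catches that: the baseline week has no injection, and the siblings have no switched allele.

So I need approval to dose under the skin, where the same amounts can be tolerated with similar recombination. For animals above 20 g, that means 150 µL of a 20 mg/mL stock on the first day and 100 µL on each of the next three. I will rotate sites over the back and look for leaks.

Flat traces could also mean failed induction. A few pilot mice will therefore provide gut sections, allele-specific PCR and p53 staining at days 5 and 10, and I will measure switching again after the last recording, since unswitched cells can take over. Support for this route is limited to one allele, so the pilot comes before the main run.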